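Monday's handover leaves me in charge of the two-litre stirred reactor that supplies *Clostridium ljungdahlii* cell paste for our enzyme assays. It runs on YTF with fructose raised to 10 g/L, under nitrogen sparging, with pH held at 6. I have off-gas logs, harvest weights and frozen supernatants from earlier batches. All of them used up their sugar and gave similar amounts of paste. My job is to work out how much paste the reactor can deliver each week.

I could divide harvest weight by turnaround time, but that would treat this medium's output as the organism's limit. YTF is short of iron for this species even at 5 g/L fructose, where the shortage costs over a third of the biomass and roughly doubles the time. Iron-starved cells keep fermenting, so consistent harvests and exhausted sugar cannot reassure me. Controlling pH supplies no missing nutrient.

First I will plot CO₂ transfer rate against fructose in the supernatants. A rise ending in a sharp drop would indicate carbon exhaustion. A long plateau with sugar left would point to another limitation.

If I find one, I need a sugar-free run with a washed inoculum, to recognise any early peak from the complex ingredients. I will also double yeast extract, tryptone and both, since a delayed plateau would suggest that they supply what is missing.

The decisive test is adding nutrients individually, iron(II) first, to cultures from one preculture. Comparing sulfate and chloride at equal iron will exclude the counter-ion. If nothing helps, I will examine product inhibition and the pH setpoint.

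What dose should I expect? Demand is roughly 5 µmol iron per gram of fructose, or about 50 µM here, and the broth may provide only a tenth of that. The usual 20 µM supplement (5.6 mg/L iron(II) sulfate heptahydrate) would probably fall short. Those estimates are thinly supported, so I will titrate 0, 10, 20 and 40 µM.

I will fit cumulative CO₂ at plateau onset as a + b × added iron, treating runs without a plateau as lower bounds. Background iron is a/b. Assuming two CO₂ per fructose, I expect 111 mmol/L in total, making my supplement (111 − a)/b.

Once the rate climbs right up to sugar exhaustion, I will remeasure paste and batch time. Then I will fix the dose for all enzyme comparisons, because iron can shift products from acetate towards ethanol.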